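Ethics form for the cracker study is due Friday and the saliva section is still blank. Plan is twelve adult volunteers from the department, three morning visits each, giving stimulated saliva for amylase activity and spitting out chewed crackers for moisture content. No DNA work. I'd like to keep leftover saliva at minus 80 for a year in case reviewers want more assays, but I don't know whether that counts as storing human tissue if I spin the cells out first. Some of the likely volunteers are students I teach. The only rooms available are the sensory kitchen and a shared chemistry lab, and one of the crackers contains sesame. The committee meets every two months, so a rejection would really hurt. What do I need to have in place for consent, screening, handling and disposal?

Request the year's storage explicitly, as cell-free supernatant. In England, Wales and Northern Ireland, acellular material falls outside Human Tissue Act storage licensing, but ask your tissue officer today to confirm your method. The fallback is storage under an institutional licence.

1. Obtain written consent covering three visits, storage, further related assays, no DNA analysis and a withdrawal deadline. Code samples and keep the key separately.

2. Have a colleague who doesn't teach the students recruit and take consent, stating that participation cannot affect marks.

3. Exclude people with allergies to any ingredient, coeliac disease, swallowing difficulties, current infections or medication causing dry mouth. Replace the sesame cracker if possible. Otherwise, name sesame in the information sheet, segregate it and describe your emergency response.

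4. Do all chewing and spitting in the kitchen, with its manager's agreement, then carry sealed tubes to the lab. Include a biological risk assessment covering gloves, sealed rotors and spills, usually at containment level 2.

5. Spin saliva the same day, for example at 10,000 g for ten minutes, discard the pellet and freeze single-use aliquots. Dry the chewed crackers that day, since they contain cells too.

6. Send pellets, boluses and expired aliquots to clinical waste, and log disposal.

Attach the information sheet, consent form, screening questionnaire and invitation, and ask the committee secretary to check for omissions before Friday.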